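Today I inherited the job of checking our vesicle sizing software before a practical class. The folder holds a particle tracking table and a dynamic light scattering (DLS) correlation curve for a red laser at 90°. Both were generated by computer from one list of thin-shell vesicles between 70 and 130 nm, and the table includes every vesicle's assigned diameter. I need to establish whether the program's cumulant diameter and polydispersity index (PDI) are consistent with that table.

Is there any reason to avoid intensity weighting here? With real extruded vesicles, converting a tracking distribution can push its relative variance well below the measured PDI and suggest false uniformity. The weight probably suppresses both tails when sizes extend past its peak near 225 nm, and it cannot recover vesicles the camera missed. For such measurements I would retain number weighting.

These files, however, come from one complete list. No vesicle is missing, and the curve represents exactly the shells in the table, all well below that peak. The ordinary conversion is therefore the right test.

I will calculate q = (4πn/λ)sin(θ/2) from the simulation's refractive index, vacuum wavelength and angle. Each vesicle then gets the weight d⁴[sin(qd/2)/(qd/2)]², normalised so that the weights wᵢ sum to one. Because diffusion varies inversely with diameter, the expected cumulant diameter is z = 1/Σ(wᵢ/dᵢ), and the expected PDI is z²Σ(wᵢ/dᵢ²) − 1.

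If the program disagrees appreciably, I will inspect its fitting range, temperature, viscosity and units.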